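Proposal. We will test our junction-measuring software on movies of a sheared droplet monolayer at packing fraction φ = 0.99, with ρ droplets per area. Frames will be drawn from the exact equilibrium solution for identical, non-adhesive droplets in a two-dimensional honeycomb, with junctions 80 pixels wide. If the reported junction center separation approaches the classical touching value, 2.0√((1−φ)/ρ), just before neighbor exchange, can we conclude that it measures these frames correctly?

Review. Pixelation would be the first concern, but 80 pixels per junction is plenty. The benchmark does assume smooth shrinkage to a geometric limit, which can fail when real components move abruptly under slow loading. Contacts in confined emulsions can collapse with about a junction width still flat, for unknown reasons, making the classical value too small.

That discrepancy requires droplets that can depart from the ideal solution. Yours are drawn from it, so their junctions meet by construction, and about 2.0 is the right coefficient. Agreement would support your conclusion. Run the test as proposed.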